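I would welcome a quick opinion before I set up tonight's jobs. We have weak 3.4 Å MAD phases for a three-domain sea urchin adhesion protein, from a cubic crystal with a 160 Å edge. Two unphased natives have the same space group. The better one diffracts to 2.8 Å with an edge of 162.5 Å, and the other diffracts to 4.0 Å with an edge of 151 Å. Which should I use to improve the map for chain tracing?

Most people would average with the best-diffracting native first, and here that is right. The choice becomes risky when that crystal has shrunk substantially, since its domains may have shifted beyond what one operator can match. Your 2.8 Å crystal is also your closest, differing by only about 1.6%, which can still provide useful phase information. Index it consistently, mask your density-modified map, and run cross-crystal averaging from a near-identity operator, letting it refine. Extend the phases gradually and trace as connectivity improves. Leave the shrunken 4.0 Å set aside for now.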